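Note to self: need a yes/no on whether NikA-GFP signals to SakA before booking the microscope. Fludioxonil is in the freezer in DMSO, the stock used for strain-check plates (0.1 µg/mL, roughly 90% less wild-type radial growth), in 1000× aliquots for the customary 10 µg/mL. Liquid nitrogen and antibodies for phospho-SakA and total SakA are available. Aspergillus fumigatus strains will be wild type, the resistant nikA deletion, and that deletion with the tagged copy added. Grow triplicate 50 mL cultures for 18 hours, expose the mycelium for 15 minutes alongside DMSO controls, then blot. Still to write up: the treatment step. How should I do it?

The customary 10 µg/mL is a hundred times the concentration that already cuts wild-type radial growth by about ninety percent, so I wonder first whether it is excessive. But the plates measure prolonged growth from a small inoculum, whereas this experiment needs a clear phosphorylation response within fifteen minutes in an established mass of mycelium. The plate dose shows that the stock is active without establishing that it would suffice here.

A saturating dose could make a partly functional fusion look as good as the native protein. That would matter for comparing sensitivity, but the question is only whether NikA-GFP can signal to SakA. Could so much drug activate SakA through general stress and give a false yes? The tagged strain is the deletion plus a construct, so any response that survives without NikA would appear even if the fusion were dead. A responding deletion would warn me, but I would have spent eighteen flasks without a clean answer. I need a dose at which it stays flat, and resistance on plates does not tell me that about a fifteen-minute blot.

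I cannot reason my way to that dose. Limited experimental evidence suggests that 10 µg/mL can raise phospho-SakA in mycelium of this age even without NikA, while 0.1 or 1 µg/mL can give a response that requires it. The bypass is unexplained and may depend on culture conditions, which makes a small test here worthwhile.

I will first give wild type and deletion DMSO, 0.1, 1 or 10 µg/mL, adding 50 µL per 50 mL culture from DMSO stocks of 0, 0.1, 1 and 10 mg/mL. After fifteen minutes of shaking I will filter and freeze immediately. The triplicate comparison then gets the lowest dose that clearly induces wild type and leaves the deletion unchanged, judging each strain against its own DMSO lane.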